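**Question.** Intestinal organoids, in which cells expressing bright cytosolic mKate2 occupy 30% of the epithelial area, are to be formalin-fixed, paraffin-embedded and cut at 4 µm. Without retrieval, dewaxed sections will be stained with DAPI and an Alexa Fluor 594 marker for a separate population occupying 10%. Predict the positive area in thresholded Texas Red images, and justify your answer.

**Model answer.** The specimen contains a signal source before any stain is added, so the prediction depends on whether preparation removes it. Destructive treatments often leave an abundant molecule detectable, because only a small part need stay intact. Collagen IV, for example, remains prominent in mass spectrometry after collagenase digestion, probably thanks to its resistant end domains.

Here the abundant molecule is mKate2. Measured area equals stained area plus reporter area above threshold, minus overlap. With separate populations, the result could reach 40%, overstating the marked population fourfold.

An inflated value is likely, since mKate2 can fluoresce unaided after formalin, embedding and dewaxing, and Texas Red filters accept both labels. The evidence is qualitative and comes from mouse airway, so organoids need checking. Compare DAPI-only sections of reporter and parental organoids at one exposure. If the reporter shows, stain fresh sections with Alexa Fluor 647 and test for bleed-through, because raising the threshold cannot separate equally bright signals.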